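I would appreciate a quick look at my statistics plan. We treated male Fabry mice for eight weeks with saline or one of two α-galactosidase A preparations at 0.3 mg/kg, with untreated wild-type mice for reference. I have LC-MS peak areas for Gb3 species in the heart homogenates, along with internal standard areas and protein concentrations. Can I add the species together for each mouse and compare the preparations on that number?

Yes, total Gb3 is a suitable endpoint here. Summing causes trouble in Fabry mouse kidney, where species with one or two extra ceramide hydroxyls persist through treatment and squeeze the groups together. There you would measure all three classes, compare enzymes on the non-hydroxylated sum and list the others separately. Your samples are heart, which in these mice lacks that resistant pool, so the total follows the enzyme's effect.

Go ahead and quantify each species against the internal standard, divide by protein, and add up the same set of species for every animal. Take logarithms of the totals, estimate the mean difference between the enzyme groups with its confidence interval, and back-transform to obtain a ratio of geometric means. Give each preparation's percent remaining as 100 × treated/saline.

Plot the individual mice next to your wild-type values, too. Heart Gb3 can be removed almost completely, and if both groups have reached baseline, you would need a smaller dose to tell the preparations apart.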